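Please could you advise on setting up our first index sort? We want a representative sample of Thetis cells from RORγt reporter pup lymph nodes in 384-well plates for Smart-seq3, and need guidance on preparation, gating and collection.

Sort from one broad Thetis gate that includes reporter-negative TC I and assign subsets afterward from the index data, which preserves their natural proportions. Pilot one plate through cDNA first.

- Start with mesenteric nodes from six to ten reporter-confirmed pups around two weeks old. Digest with 1 mg/ml collagenase D and 0.1 mg/ml DNase I for about 30 minutes at 37°C, then filter, Fc block and stain cold.
- Prepare plates with 3 µl Smart-seq3 lysis mix per well in a pre-PCR area.
- Gate live, single, CD45+, lineage-negative (TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6C, high Siglec-F, CD64 or CD88), MHCII+, CXCR6-negative cells. Keep scatter generous and set the reporter boundary with a wild-type pup.
- Use one OR gate to collect cells that are reporter-positive or MHCII-high NCAM1+. TC I express little RORγt, so requiring the reporter can lose up to half. Set NCAM1 with a fluorescence-minus-one control and confirm identity from the transcriptomes.
- Record EpCAM, CD11c and CD11b without gating on them, since requiring CD11c can lose TC I.
- Use a 100 µm nozzle, single-cell mode, a low event rate and a chilled holder. Leave a few wells empty as controls.
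- Seal, spin and freeze each plate immediately on dry ice, then store at −80°C.

Missed wells are a common first failure, so check alignment, including corners, by depositing HRP droplets into TMB. Confirm that index files export with well positions before continuing. Start around 22 to 24 PCR cycles, and if plates take over 20 minutes to fill, deplete T and B cells magnetically beforehand.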